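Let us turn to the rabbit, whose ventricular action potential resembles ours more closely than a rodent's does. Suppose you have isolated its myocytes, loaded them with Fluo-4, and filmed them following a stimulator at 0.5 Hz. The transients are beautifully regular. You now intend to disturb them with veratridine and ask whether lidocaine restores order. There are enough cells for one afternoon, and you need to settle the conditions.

Your afternoon depends on starting in the nanomolar range. In paced mouse myocytes, roughly 20 nmol/L can provoke extra transients within minutes, while higher doses can cause overload beyond rescue. The micromolar values from voltage clamp miss what a freely beating cell does: it accumulates sodium through a few modified channels, and then accumulates calcium through the exchanger.

Does the mouse number hold for rabbits? We cannot assume so. It is thinly supported even in mice, and you have changed both species and rate. Treat it as your first trial. Wait several minutes, record continuously, and count peaks falling between stimuli. If there are none, step up gently. If the cell progressively shortens, take a fresh one and step down. Stop when events persist and cells survive the whole protocol.

Now run baseline, veratridine, added lidocaine at 50 µmol/L, and lidocaine washout, each for over two minutes. Count during the closing 50 seconds. One minus the ratio of mean counts, lidocaine over veratridine alone, gives suppression, and a rebound on washout argues against rundown.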